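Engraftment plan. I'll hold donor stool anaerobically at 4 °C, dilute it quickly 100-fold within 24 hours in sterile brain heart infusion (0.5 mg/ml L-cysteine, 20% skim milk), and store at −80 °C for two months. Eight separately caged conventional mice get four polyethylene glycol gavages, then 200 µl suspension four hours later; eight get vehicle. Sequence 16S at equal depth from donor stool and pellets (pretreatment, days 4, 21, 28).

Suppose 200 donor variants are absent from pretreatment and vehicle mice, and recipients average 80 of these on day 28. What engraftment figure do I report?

The 200 variants are absent from both pretreatment and vehicle mice, so their appearance in recipients can be attributed to the transplant. By day 28, material merely passing through the gut is long gone.

Could the broth and milk have reshaped the community before gavage? Overgrowth needs time and warmth, and cold holding, quick dilution and storage at −80 °C offer little of either. Cysteine limits oxidative damage, and skim milk protects cells during freezing. Some cells will die, but modest losses rarely eliminate a variant abundant enough to be sequenced. My reference is also the donor stool itself, so any variant lost in preparation already counts as a failure to transfer and cannot inflate the figure. No correction is needed.

The calculation is 80 divided by 200. I will report a mean engraftment of 40% of donor-specific variants at day 28, with the spread across the eight recipients.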